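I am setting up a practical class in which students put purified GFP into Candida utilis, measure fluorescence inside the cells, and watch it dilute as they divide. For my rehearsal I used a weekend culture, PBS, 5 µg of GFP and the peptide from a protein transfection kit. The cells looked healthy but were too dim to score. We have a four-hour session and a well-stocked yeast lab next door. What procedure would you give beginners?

Give them young, intact cells in salt-free MES, with Xfect as the carrier. The suspension buffer deserves most of your attention.

Don't borrow wall-digesting enzymes from next door. Xfect brings proteins many times larger than GFP into walled C. utilis roughly as effectively as into spheroplasts, and beginners can easily burst spheroplasts.

Before class, regrow the yeast in YPD so that its OD600 is still under 1 at harvest. Have students combine GFP and Xfect and leave them on the bench for half an hour. Meanwhile, they should wash the cells into 10 mM MES, pH 6.0, and adjust to 4 × 10⁷ per mL. They then incubate cells and complexes together for one hour, rinse with PBS, and allow 30 minutes of recovery in YPD at 30°C.

Rehearse once more, titrating GFP around 50 µg. These conditions give a two- to threefold improvement with β-galactosidase, but GFP may differ, so keep a PBS tube for comparison. Image everything in the same buffer, include GFP without peptide, and score interior fluorescence, since a glowing rim can be surface protein.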